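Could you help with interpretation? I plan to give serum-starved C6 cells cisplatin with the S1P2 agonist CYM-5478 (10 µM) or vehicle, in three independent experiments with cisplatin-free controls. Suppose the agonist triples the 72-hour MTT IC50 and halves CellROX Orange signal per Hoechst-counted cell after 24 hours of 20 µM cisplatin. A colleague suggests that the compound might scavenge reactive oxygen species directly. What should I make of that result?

I start with what the two signals respond to. CellROX Orange reports oxidation of a dye, and MTT reports the total reducing activity in a well. Either a scavenger or a protective receptor signal could move both in these directions, so their agreement alone does not identify the mechanism.

Is scavenging plausible in amount, though? The compound is present at 10 µM, while cells contain millimolar glutathione and very fast peroxidases. General thiol antioxidants usually need something like millimolar doses to blunt cisplatin toxicity. To compete at roughly a hundredth of that, CYM-5478 would have to be catalytic or an efficient membrane radical trap, and it has no obvious phenol, thiol or similar group to suggest this. I think it unlikely.

Next I ask whether I could see this result with no protection at all. The agonist might raise MTT reduction or cell survival during serum starvation, but normalizing each curve to its own cisplatin-free control removes a proportional boost, which cannot by itself triple an IC50. Having fewer cells cannot explain the lower CellROX signal either, since it is expressed per counted cell. Dye interference should generally show in the agonist-only wells, and it would not explain the MTT shift. Two separate artefacts are less likely than real protection.

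I would read the result as CYM-5478 making these C6 cells about threefold less sensitive to cisplatin and reducing the accompanying oxidant signal, most likely through S1P2 signalling rather than direct scavenging. The lower oxidant signal could be either a cause or a consequence of reduced injury. Before stating receptor dependence as established, I would check that S1P2 knockdown, supported by the antagonist JTE-013, removes both effects. That also answers your colleague, because a chemical scavenger would keep working without the receptor.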